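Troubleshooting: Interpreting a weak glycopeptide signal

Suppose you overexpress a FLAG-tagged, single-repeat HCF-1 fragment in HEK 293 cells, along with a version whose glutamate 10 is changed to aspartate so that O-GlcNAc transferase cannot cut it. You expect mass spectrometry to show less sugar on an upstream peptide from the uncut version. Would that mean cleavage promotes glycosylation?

Cause: The substitution itself lowers upstream glycosylation, probably by trapping the enzyme. Even aspartate does this, whereas simply losing cleavage has little effect.

Fix: Restore glutamate 10 and disrupt docking by changing repeat threonines 17, 19, 21 and 22 to alanine. For confirmation, delete the entire recognition sequence in a second construct. Match their expression to wild type, verify that neither is cut, and compare each glycoform's share of the peptide's total signal, unmodified form included. When only the aspartate mutant falls, attribute the fall to the mutation.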